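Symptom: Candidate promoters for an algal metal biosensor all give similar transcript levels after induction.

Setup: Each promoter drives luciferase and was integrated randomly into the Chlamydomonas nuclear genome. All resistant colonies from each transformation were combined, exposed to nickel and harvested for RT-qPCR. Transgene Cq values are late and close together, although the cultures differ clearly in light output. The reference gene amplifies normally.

Remedy: Screen individual clones for induced luciferase before extracting RNA, starting with about 160 for every promoter. If few express, retest each promoter's best five and repeat RT-qPCR on their DNase-treated RNA. Label the result as a comparison of top expressers, and list the fraction expressing separately.

Likely cause: Non-expressers, often the majority, dilute the transcript toward background while the sensitive luciferase assay still detects differences.

Check: Support is limited and laboratories differ, so confirm that amplification clearly exceeds parental and no-reverse-transcriptase controls and that mRNA follows light output.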